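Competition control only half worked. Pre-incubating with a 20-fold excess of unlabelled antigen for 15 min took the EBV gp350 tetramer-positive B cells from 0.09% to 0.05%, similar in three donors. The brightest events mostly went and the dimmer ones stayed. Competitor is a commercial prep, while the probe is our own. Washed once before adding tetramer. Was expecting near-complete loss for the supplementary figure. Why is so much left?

Most likely the wash let competitor dissociate from low-affinity cells, which the tetramer then bound. Losing mainly the bright events fits that. Repeat with a 100-fold molar excess over gp350 monomer for 30 minutes on ice, then add tetramer without washing.

The remaining cells could also recognise streptavidin, fluorophore or tag, or epitopes missing from the commercial prep. Compare both competitors side by side, using your own protein unbiotinylated, and gate on two-colour binders that are negative for a matched decoy.

Also, gp350 binds CD21, which can give dim staining independently of the BCR. If the dim signal tracks CD21, preblock with a blocking anti-CD21 clone such as FE8, or use a CD21-binding-deficient probe.

If a dim remainder persists, show it and count only the blockable population as specific.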